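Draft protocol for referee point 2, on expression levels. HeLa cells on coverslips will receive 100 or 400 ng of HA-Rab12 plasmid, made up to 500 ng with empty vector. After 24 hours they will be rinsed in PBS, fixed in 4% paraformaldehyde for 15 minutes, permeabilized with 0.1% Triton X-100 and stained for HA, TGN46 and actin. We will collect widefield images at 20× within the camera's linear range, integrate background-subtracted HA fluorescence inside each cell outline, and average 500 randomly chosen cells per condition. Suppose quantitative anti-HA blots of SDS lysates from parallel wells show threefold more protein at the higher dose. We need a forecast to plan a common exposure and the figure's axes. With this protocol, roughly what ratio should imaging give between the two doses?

The blot averages over all cells, and our images should too, so we need to ask whether anything makes them count different protein. If we picked only visibly positive cells, we would lose the part of the increase that comes from transfecting more of them. But we choose randomly and have actin to outline the negatives. Total DNA is also constant, so delivery should be comparable.

The more serious possibility is that the extra protein never reaches the microscope. Overexpressed Rab12 could outrun prenylation or membrane delivery and accumulate in the cytosol, and SDS would recover that pool even if staining washed it away. That would matter if we permeabilized first. Here we rinse intact cells and crosslink for 15 minutes before adding Triton, which should retain most soluble protein along with the membrane pool. Redistribution away from the Golgi should matter little too, because widefield imaging at 20× collects light through these thin cells and we integrate over the whole outline.

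Could detection compress the difference? The camera is linear, background is subtracted, and nothing suggests limiting antibody. Sampling will add some scatter. If we assume a standard deviation between cells of 1.5 times the mean, 500 cells gives about 7% standard error on each mean and roughly 10% on the ratio.

We should therefore plan on about threefold, and I am fairly confident of something near 2.5 to 3.5. With the low dose normalized to one, an axis from zero to four should hold the means. Individual cells will vary far more, so we should set the common exposure on the brightest cells in the 400 ng sample.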